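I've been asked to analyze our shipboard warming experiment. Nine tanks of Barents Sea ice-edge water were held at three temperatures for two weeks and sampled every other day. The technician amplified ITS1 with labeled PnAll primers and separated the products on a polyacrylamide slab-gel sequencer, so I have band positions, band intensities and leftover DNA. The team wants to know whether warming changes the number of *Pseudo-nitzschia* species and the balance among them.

Above all, I must decide which bands are *Pseudo-nitzschia* before any enters a count or a denominator. PnAll is called genus-specific, yet it also amplifies *Fragilariopsis oceanica*, whose 190 bp product sits within the expected range. That happens in the PCR, so a gel inherits the problem just as a capillary does.

It could easily pass for a treatment effect. If this cold-water diatom supplied half the signal in a cold tank and vanished from a warm one, every real species would seem to double its share with warming, while richness would seem to drop by one.

My order of work will be as follows.

1. I'll run sequenced products alongside the samples, correct for this gel system's offset and keep 1 bp bins.
2. I'll label the targets: *P. pungens* at 142, *P. obtusa* at 147, *P. seriata* at 150 and 151, *P. delicatissima* at 168, *P. arctica* at 178 and *P. granii* at 180. The last two migrate a base longer than predicted, and *P. australis* shares 150. I'll mark 190 as *F. oceanica*. Other bands get no genus, since other polar diatoms may amplify too.
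3. I'll count target species per lane, taking *P. seriata* once, and add the nameless bands for an upper estimate.
4. I'll divide each target's intensity by the lane's summed target intensity. A lane without targets has a richness of zero and no defined proportions.
5. I'll plot *F. oceanica* and the nameless bands separately as fractions of whole-lane signal.
6. I'll repeat the temperature comparison with nameless bands in the denominator and sequence those that change it.

The size list comes from Alaska, so I need to sequence our common bands at the start and again at later time points, and screen any Barents diatom sequences for primer matches and product lengths. My proportions will describe amplified ITS1. They haven't been validated against cell counts, which I'd need before claiming anything about cells.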